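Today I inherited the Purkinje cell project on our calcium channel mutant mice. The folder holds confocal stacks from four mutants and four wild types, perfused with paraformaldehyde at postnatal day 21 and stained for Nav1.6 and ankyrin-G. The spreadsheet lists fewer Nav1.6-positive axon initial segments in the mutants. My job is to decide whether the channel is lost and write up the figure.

I cannot write "lost", or even "reduced", yet. Paraformaldehyde or a weak antibody could be hiding channel preferentially in mutants, and better staining might show both genotypes almost entirely positive. I will perfuse new littermates with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Glyoxal's own contribution is uncertain, so I will also pilot antibodies until nearly all wild-type segments label. Ankyrin-G clutters the granule layer, so I will locate segments by their Kv1.2-positive pinceaux, confirm those in both genotypes, and recalculate each mouse's percentage positive.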